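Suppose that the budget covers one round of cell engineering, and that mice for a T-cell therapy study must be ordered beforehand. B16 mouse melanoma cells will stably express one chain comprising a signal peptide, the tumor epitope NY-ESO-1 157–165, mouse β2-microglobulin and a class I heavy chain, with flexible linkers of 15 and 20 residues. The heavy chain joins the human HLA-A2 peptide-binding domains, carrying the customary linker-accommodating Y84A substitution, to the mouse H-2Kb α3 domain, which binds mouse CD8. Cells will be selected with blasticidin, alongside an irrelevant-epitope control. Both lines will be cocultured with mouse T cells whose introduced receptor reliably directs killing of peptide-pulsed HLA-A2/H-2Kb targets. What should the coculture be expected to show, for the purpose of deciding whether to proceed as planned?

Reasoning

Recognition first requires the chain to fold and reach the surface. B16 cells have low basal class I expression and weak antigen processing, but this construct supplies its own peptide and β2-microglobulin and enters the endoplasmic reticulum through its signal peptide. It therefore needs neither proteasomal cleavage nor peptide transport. The linker lengths are conventional, but are the joined parts compatible? Mouse β2-microglobulin must support a human groove that has also lost a conserved peptide contact through Y84A. Each feature might be tolerated alone, yet killing of pulsed targets says nothing about their combined effect in one chain. With a single round of engineering, that gap matters.

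Argument goes no further than this doubt. What experimental evidence adds is that the proposed combination can leave competent T cells entirely unresponsive. The best-supported alternative contains human β2-microglobulin, retains tyrosine 84 and adds H74L. Support for it is narrow, and the species mismatch remains only a suspected cause.

The planned coculture will probably show both lines near background, so build that alternative for both epitopes instead. Before committing to stable lines or mice, express it transiently, stain for surface human β2-microglobulin and test for epitope-specific interferon-γ release. Confidence in the redesign is moderate until that pilot succeeds.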